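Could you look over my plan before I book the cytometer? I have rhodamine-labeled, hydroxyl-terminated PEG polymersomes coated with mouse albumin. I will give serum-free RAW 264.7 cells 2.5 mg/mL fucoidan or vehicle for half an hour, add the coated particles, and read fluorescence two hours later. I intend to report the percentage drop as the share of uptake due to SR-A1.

Add uncoated polymersomes, with and without fucoidan, to every replicate. Under your conditions, expect fucoidan to increase their uptake. The same boost could cancel a real blockade of your coated particles, making the percentage drop misleading.

Subtract cell-only background, then divide the fucoidan median by the vehicle median for each particle type. Test the coating-by-fucoidan interaction on log fluorescence. If uncoated uptake climbs, falling coated uptake supports albumin recognition, flat coated uptake may hide blockade, and a matching climb provides no evidence of recognition. Report both ratios without claiming a receptor share.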